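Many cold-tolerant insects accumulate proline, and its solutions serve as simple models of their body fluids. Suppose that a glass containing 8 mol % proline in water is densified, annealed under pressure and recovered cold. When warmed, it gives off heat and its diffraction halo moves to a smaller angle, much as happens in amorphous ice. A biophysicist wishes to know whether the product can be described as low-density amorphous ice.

With only about twelve waters per proline, the solute may dominate this glass, and mere relaxation could mimic water's transition.

Scan the dense glass just past its exotherm, avoiding crystallization, then anneal, cool and rescan. A separate, lower glass transition in the first scan supports polyamorphism. One large transition in both, resembling a concentrated reference, indicates relaxation, so avoid the name low-density amorphous ice in that case. A large rescan step alone is inconclusive.

Evidence across laboratories is mixed, so test several concentrations and cross-check for coexisting halos with diffraction every 2 K.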